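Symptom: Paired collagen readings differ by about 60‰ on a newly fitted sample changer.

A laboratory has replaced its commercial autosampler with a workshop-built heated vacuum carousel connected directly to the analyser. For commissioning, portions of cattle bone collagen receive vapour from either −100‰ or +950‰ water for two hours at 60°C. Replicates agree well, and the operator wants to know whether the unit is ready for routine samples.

Likely cause: This is normal behaviour. Online, evacuated equilibration under these conditions exchanges about 6% of collagen hydrogen, roughly 5–10%. A 1050‰ water gap should therefore yield about 60–65‰.

An acceptance limit based on the published 17–25% would fail a working unit. Those values come mostly from offline methods, in which re-adsorbed moisture may increase apparent exchange. Halving them to allow for the low temperature still sets the target too high.

Action: Verify the unit as follows.

1. Weigh two 0.3–0.4 mg portions of each collagen into silver capsules, one for each water.
2. Add open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen, to both batches.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes and evacuate it. Equilibrate each batch with its water at 60°C for two hours.
4. Remove leftover vapour and analyse using chromium at 1100°C, excluding air throughout.
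5. Find each sample's exchangeable fraction, f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]. Record α, the fractionation factor between exchangeable hydrogen and water. Using 1.08 instead of 1 moves f by only about half a percentage point.
6. Calculate δexchangeable = α(δwater + 1000) − 1000, then δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).
7. Judge performance by the standards, for which precision near 2.5‰ is achievable.

With good standards, a fraction of 5–6% calls for neither a leak hunt nor longer equilibration. Inspect vapour delivery if f is near zero, and look for residual moisture or contamination if it is well above 11%.

Limits: Findings vary among laboratories, and the moisture explanation is unproven. Establish your unit's own range by repeating one collagen over several runs. Do not carry 6% over to hotter treatments, offline preparation or other materials.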